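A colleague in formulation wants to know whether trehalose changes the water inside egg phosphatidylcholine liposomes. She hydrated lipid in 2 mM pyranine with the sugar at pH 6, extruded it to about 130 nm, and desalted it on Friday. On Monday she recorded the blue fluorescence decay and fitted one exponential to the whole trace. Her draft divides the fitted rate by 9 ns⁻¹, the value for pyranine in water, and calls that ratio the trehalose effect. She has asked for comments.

The denominator is the main problem. Pyranine enclosed in phosphatidylcholine vesicles can transfer its proton at only about half the bulk rate without any additive, so this ratio could assign a large effect to a sugar that does nothing. The interior is spacious, but its wall presents tens of millimolar lipid, with which the dye probably interacts. I would repeat the work as follows.

1. Prepare dye-loaded liposomes without trehalose, matched in size, buffer and pH, and use their rate as the denominator.
2. Desalt right before recording. Dye that escapes over a weekend pulls the decay toward bulk behavior and can hide real slowing.
3. Excite near 400 nm and collect at 440–470 nm. Keep pH 6, since the trapped dye's pKa is near 7 and alkaline conditions leave little protonated form.
4. Fit only the early decay, including the instrument response. Begin at 5 ns⁻¹ and allow 2–12 ns⁻¹. Call the result an effective rate, as it may blend free and membrane-associated dye.
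5. Handle the recombination tail on its own. Calculate p(t) ∝ I(t)exp(t/τ), where I is intensity and τ ≈ 5.5 ns. The late log-log slope is about −d/2 for diffusion in d dimensions, though buffer scavenging can distort it.
6. Run free dye, undesalted liposomes and desalted liposomes in the same sugar-free buffer. Only the last should be clearly slower. If it is near 9 ns⁻¹, look first for leakage or column carryover.

The starting value rests on sparse evidence from POPC, so egg lipid needs its own measurement. Anisotropy, along with changes in dye loading and salt, would test the presumed association. Finally, if she wants to know what trehalose does at the headgroups, she should use a lipid-tethered derivative. Being slowed in a vesicle does not make soluble pyranine a dependable reporter of its surface.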